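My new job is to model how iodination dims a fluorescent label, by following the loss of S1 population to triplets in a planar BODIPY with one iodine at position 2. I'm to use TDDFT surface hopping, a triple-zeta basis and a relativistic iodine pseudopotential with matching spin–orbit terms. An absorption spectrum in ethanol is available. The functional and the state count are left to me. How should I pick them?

Iodine makes everyone think of relativistic effects, but the pseudopotential and its spin–orbit terms already cover those.

The awkward thing is that my handiest reference reports on where the population starts, and says nothing about what lets it leave. Tuning a method to such a reference leaves it free to be badly wrong about states of a different nature.

Here S1 and the nearby triplets are ππ* and barely interact. Their strong partners are dark iodine lone-pair charge-transfer states, far above. The spectrum would steer me toward B3LYP, which sinks those by more than 1 eV. I'd overestimate the mixing, and possibly the dimming.

So my functional has to earn its place on those upper states. I'll build an ADC(2) table of about ten singlets and ten triplets, lengthening it until the lone-pair and C–I σ* excitations show. Candidates that badly undershoot either are out. I expect to end up with M06-2X or Tamm–Dancoff BHLYP, and will accept an S1 that is 0.4 eV or more too high. The state count will be whatever brings the strongly coupled partners into the trajectories.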